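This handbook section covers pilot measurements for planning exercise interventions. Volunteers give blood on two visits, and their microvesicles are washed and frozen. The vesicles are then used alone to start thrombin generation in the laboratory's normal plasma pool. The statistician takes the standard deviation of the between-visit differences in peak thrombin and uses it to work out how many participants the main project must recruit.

Block tissue factor pathway inhibitor (TFPI) in the pool before estimating any variance. Otherwise, weak vesicles give unfinished, poorly repeatable curves. Required enrolment scales with variance, so doubling the standard deviation roughly quadruples it.

1. Collect the pool in low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, discarding the first, to keep blanks flat. Evidence on tubes is limited, so test each pool.
2. Centrifuge twice at 2,000 g for 15 minutes to remove platelets, and store at −80°C.
3. Treat thawed plasma with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C so that weak curves finish. Titrate from 100 µg/mL, and treat calibrator plasma identically.
4. Leave out corn trypsin inhibitor and phospholipid, which respectively suppress signal and mask differences. These omissions cannot replace step 3.
5. Record for 90 minutes, requiring flat treated blanks and complete volunteer curves. Discarding weak samples would misrepresent the population's spread.
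6. Give the statistician all peaks, and keep these conditions in the main project so that the estimate applies.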